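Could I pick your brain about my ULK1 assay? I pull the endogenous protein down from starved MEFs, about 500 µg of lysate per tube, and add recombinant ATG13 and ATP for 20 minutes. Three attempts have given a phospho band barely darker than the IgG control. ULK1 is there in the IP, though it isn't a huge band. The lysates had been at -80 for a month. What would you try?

My best bet is too little active kinase. Endogenous ULK1 is scarce, and a month in frozen lysate may have cost you activity without changing the band. I'd work through these in order.

1. Use more lysate, freshly made. Starve in EBSS for 30 to 60 minutes, lyse cold with protease and phosphatase inhibitors, and take 1 to 2 mg straight into a 2 to 3 hour IP. Wash three times in lysis buffer and twice in kinase buffer.

2. Push the reaction harder. Try 25 mM HEPES pH 7.5, 10 mM MgCl2, 1 mM DTT, 10 mM beta-glycerophosphate, 200 µM fresh ATP and 0.5 to 1 µg ATG13 in 30 µl. Shake at 30°C for 30 and 60 minutes so the beads stay suspended.

3. Check the background. A visible band in the IgG lane could mean your phospho antibody recognises unphosphorylated ATG13. Run substrate alone, and if that matches the IgG lane, load less and dilute the antibody. If the band needs both beads and ATP, preclear and add a 300 to 500 mM NaCl wash to remove stray kinases. Also confirm that your ATG13 contains the antibody's site, usually human Ser318, or Ser355 in the longer isoform.

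4. Consider the IP antibody. It could be inhibiting the enzyme, so try one that binds well away from the kinase domain.

The quickest way to sort these out is to run fresh and frozen lysate side by side, with IgG, substrate alone, no ATP and recombinant ULK1 controls. If recombinant ULK1 fails, fix the reaction or detection first. If only the IPs fail, suspect yield or the antibody. Blot the inputs for phospho-ATG13 and loss of ULK1 phospho-Ser757 to confirm starvation worked.

If the signal stays marginal, use FLAG-ULK1 with a kinase-dead control, or measure ATG14 phospho-Ser29 in lysates, since starvation often shows more clearly in cells than on washed beads.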